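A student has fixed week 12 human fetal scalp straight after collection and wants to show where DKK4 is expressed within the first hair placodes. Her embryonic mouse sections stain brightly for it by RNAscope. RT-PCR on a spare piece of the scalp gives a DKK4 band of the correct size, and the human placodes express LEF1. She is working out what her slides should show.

Plan for undetectable DKK4, with controls that make a blank meaningful. PCR amplifies pooled transcripts exponentially, so traces yield bands. RNAscope gives roughly one dot per transcript, so traces resemble background. Native human placodes contain almost no DKK4 RNA despite WNT activity.

Missed placodes, degraded RNA and probe failure also produce blanks. Adjacent-section EDAR staining excludes the first two. To exclude the third, induce the target: culture human skin for about 20 hours with 250 ng/mL WNT3A and 500 ng/mL RSPO2, alongside vehicle. If stimulated skin stains, blank EDAR-positive placodes mean DKK4 is below detection.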